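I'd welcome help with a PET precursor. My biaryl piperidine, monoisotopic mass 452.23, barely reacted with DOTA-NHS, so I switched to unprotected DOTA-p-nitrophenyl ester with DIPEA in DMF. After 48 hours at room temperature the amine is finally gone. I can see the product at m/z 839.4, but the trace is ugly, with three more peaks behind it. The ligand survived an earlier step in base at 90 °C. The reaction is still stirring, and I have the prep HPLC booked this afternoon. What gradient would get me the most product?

Move your booking back a few hours, because those three peaks may be recoverable product. This reagent can leave one to three extra p-nitrophenyl groups on the conjugate's chelator. Even a perfect gradient would only separate that material for disposal, whereas heating first converts it into the compound you want.

First, look in your existing data for M = 452.23 + 386.18 + 121.02n. The calculated ions are:

| Extra groups, n | Singly protonated | Doubly protonated |
|---|---|---|
| 0 | 839.4 | 420.2 |
| 1 | 960.4 | 480.7 |
| 2 | 1081.5 | 541.2 |
| 3 | 1202.5 | 601.7 |

If none of the heavier ions is there, purify without heating.

If any are present, **stir the whole reaction at 70 °C for 3 hours**. Do not strip the DMF or add TFA first, as losing the base should slow the cleavage. Your ligand's history is reassuring, though you can warm an aliquot first if you have doubts.

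Next, cool a sample and repeat the LC-MS. You want the late peaks to vanish as the 839.4 peak increases. Ignore the rise in p-nitrophenol, since unused reagent produces it too. Should adducts linger, heat for longer, sample every hour and stop if decomposition begins. If your DMF is very dry, a little water is a reasonable but untested addition, so try it on a small portion.

Finally, cool the flask, remove the solvent and run a C18 water/acetonitrile gradient with 0.1% TFA, made shallow around the product's elution point. The 317 nm channel will show where p-nitrophenol runs. Combine fractions that reach 95% purity and show no adducts or metal complexes, and lyophilise them.

I cannot promise a particular gain, as these conditions are unoptimised and I know of no direct comparison with an unheated workup. Your adduct peak areas give a rough estimate, probably a generous one because the nitrophenyl groups absorb UV.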